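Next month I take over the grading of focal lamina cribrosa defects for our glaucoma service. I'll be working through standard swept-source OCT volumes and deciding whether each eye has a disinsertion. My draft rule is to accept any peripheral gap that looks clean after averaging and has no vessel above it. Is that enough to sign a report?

A dark band on conventional OCT can come from tissue whose returning light was missed by polarization-dependent detection. Beside a glaucomatous lamina, that can imitate disinsertion despite averaging, on several slices and en face.

My rule therefore needs polarization-diversity OCT, with balanced reference beams giving complex signals E1 and E2. I'll find the gap in |E1 + E2|², then see whether it fills in at that position in |E1|² + |E2|². I'll accept only gaps that survive. Without that test, I'll name the scanner and sign off with "Suspected laminar disinsertion; birefringence artifact not excluded."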